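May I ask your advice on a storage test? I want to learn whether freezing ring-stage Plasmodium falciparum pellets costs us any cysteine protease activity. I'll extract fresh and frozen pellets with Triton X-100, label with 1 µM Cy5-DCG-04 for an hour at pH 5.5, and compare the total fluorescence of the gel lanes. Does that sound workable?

The usual routine is to add probe straight from DMSO and sum the lane, but in these extracts the standard ester labels many proteins besides active cysteine proteases. Their signal could hide a real loss on freezing.

Make the labelling more specific by first leaving 1 µl of 1 mM probe with 8 µl of water and 1 µl of 100 mM NaOH for 1 h. Use this at 1:100. Alongside each sample, label a portion given 10 µM ALLN for 30 min beforehand. Judge storage only by the bands that ALLN wipes out.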